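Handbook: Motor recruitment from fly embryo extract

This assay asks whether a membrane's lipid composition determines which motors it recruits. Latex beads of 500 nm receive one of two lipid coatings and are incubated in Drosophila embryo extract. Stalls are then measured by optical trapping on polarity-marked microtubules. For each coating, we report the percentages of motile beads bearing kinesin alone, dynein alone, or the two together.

1. Record several stalls, allowing about 45 seconds for activity. Log them as a single observation, because they all probe the small area facing the track and can miss motors elsewhere.
2. Move the bead up into solution and briefly shutter the laser. Free tumbling presents a new face, which longer recording does not reliably achieve.
3. Keep it in sight, recapture it and test it on the original microtubule, so any reversal belongs to that bead.
4. Repeat, stopping when clear stalls have appeared in both directions, since that establishes both motors.
5. Before accepting "alone," collect enough active placements, n, to bring the miss probability pⁿ + (1−p)ⁿ under 5%. Estimate p for each coating as the plus-ward fraction of one-way first placements. An even split needs six, and an 80:20 split needs fourteen, assuming independent placements and similar beads.
6. Hold bead size fixed, because it affects spontaneous reversals. Report each coating's retest reversal rate, since rates for brain motors may not carry over to fly extract.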